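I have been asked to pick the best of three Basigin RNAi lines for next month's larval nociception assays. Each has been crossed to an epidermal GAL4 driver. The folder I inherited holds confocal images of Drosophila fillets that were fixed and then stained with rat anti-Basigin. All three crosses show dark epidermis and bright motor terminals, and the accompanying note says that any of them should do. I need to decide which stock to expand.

Before ranking the lines, I need a stain that detects epidermal Basigin when it is present. With fixation first, even normal epidermis can look empty while motor terminals glow. A useless RNAi line could have produced these very pictures.

I'll repeat the staining, include driver-only larvae, and put the antibody on before the fixative. Live fillets get 15 minutes of primary at room temperature, starting at 1:100 in saline without detergent. After three PBS rinses of 3 minutes each, they go straight into 4% paraformaldehyde for 18 minutes. For blocking, secondary and washes I'll try 0.3% Tween-20, since this antibody reportedly needs it in place of Triton X-100. Swapping detergent alone would leave me just as blind.

No-primary and fixed-first fillets will go alongside, all imaged at one setting. Driver-only epidermis must show cell borders before I score anything. Then I'll favor the line that reduces that signal most, remembering that this is a qualitative readout of accessible surface protein. The choice of stock can wait until then.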